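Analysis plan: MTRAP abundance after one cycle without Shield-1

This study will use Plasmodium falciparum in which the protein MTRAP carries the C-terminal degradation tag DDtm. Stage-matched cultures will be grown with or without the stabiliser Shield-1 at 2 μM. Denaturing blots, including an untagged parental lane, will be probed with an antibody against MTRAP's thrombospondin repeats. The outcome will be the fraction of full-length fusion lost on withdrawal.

A false appearance of loss arises on denaturing P. falciparum blots when MTRAP-DDtm is probed with serum against the short C-terminal tail, which misses the fusion. The antibody specified here binds the thrombospondin repeats, away from the tag, and detects the full-length fusion. Weakening of that band can therefore be read in the ordinary way.

We will quantify the band within the linear range, adjust for loading and report depletion as 1 − (withdrawn signal / stabilised signal), using the planned antibody throughout.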